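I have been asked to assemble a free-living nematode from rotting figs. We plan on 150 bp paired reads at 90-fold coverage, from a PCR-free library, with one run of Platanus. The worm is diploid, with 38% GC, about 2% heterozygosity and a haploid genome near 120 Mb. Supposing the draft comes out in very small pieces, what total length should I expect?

Thin coverage is the obvious fear, but 90-fold is ample. What gives me pause is that I am asking for one sequence from two slightly different versions of it. A program that joins data by exact matches can take two versions of one thing for two things, so where it fails to merge them, the total grows.

Here the alleles would probably emerge as separate contigs, with neighbouring variants multiplying the routes through the graph. So I shouldn't expect 120 Mb cut smaller. A shattered assembly can be about half again too long, perhaps 180 Mb, while lacking up to a tenth of the real sequence, though the evidence for those sizes is narrow. I could easily mistake that for a complete draft.

One small parameter change can cause this, so I'll try k-mer steps of 1, 2 and 3. For each, I'll map the reads back, remove duplicates, call variants and divide SNPs by length. Reads that settle on their own allele show no variant, so excess length with depth well below 90-fold and heterozygosity well below 2% indicates expansion. Regions high in both suggest collapse. I'll keep the contiguous assembly that best matches the size and heterozygosity estimated from the raw k-mer spectrum.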